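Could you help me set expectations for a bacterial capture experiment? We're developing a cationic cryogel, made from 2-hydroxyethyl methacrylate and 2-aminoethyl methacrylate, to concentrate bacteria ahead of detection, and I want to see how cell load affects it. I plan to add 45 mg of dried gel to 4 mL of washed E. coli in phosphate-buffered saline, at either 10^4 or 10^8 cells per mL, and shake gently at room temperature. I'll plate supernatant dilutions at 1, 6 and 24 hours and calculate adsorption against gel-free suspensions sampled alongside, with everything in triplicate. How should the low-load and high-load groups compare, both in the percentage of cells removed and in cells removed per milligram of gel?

The comparison turns on whether the gel fills up. Your tubes contain 4 × 10^4 or 4 × 10^8 cells. At roughly 1 to 2 µm² per cell, the high load needs 4 to 8 cm². With pore walls around 5 to 10 µm thick, 45 mg of gel offers roughly 100 cm², so saturation would require most of that surface to be inaccessible. Crowding of the outer pores might slow capture somewhat.

Salt screens the charges, but PBS already has an ionic strength near 0.16 M and affects both loads equally. Competing organic matter in real water would need separate testing, but has no bearing on this comparison. Background death or tube adhesion matters more at low load, and your gel-free controls account for it.

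Expect broadly similar percentages removed, rising with time as cells reach the pore walls, with the high load perhaps slightly lower. Removal per milligram should be about 10,000 times greater at high load. The ceilings are about 9 × 10^2 and 9 × 10^6 cells per mg, so 80% removal, for example, would give 7 × 10^2 and 7 × 10^6. These figures reflect the cells supplied rather than gel capacity. Plate the low-load supernatant undiluted too, since 90% removal leaves only 100 colonies per 100 µL.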